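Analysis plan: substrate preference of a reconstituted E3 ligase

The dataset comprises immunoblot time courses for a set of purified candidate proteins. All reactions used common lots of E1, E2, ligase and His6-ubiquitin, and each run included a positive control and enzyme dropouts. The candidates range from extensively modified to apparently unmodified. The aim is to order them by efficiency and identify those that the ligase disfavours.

These signals arise from each candidate's reaction with tagged ubiquitin, so they reflect both substrate quality and tag tolerance. His6 can suppress one candidate while sparing the control. Because evidence on prevalence is scant, weak and negative candidates will remain unclassified until retested beside a strong substrate, using equal concentrations of tagged and untagged ubiquitin under otherwise fixed conditions. Selective improvement will indicate bias. Final ranks for all candidates will come from untagged reactions, using the initial ligase-dependent slope of 1 − U(t)/U(0), where U is the unsaturated, unmodified band.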